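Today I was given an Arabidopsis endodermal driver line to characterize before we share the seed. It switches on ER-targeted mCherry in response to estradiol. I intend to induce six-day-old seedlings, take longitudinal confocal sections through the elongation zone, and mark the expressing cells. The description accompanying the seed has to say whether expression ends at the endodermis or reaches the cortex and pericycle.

I cannot simply mark everything red. Induced ER-mCherry can give neighboring root cells a faint nuclear and cytoplasmic halo, which could widen my map. Movement of free protein seems likely, but remains untested.

For this boundary I want ER-targeted CFP from the same promoter. I will induce for 24 hours with 10 μM β-estradiol and choose a line with unmistakable CFP, as some show only red. Wild type at the same settings will define background. My description will list only layers with a clear ER network or perinuclear ring.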